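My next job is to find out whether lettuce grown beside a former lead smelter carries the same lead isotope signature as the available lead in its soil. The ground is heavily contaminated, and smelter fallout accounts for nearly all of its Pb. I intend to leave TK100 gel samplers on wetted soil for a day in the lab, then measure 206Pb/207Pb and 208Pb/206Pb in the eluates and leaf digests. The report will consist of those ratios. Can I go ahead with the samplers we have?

I should think about when the choice of DGT resin matters. In soil this contaminated, TK100 reads roughly three to ten times more Pb than Chelex, probably because it acidifies the soil at its face, though method or run differences may play a part. If I were estimating resupply, I would start with Chelex, and I would test both in a known Pb solution before holding TK100 responsible for a discrepancy.

But I am reporting only isotope ratios. In heavily contaminated soil, both resins match crop Pb ratios even though they disagree on concentration. Mixed Pb sources would call for a check of that match, but here the smelter dominates. I gain nothing by adding a Chelex series, and TK100 is also the resin I would want if Sr isotopes were added later.

I'll deploy triplicates for 24 hours, then elute successively in 10 mL each of 0.01 M HCl for one hour, 2 M for 24 hours and 6 M for 24 hours. I'll measure Pb ratios in the third fraction and compare them directly with the lettuce.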